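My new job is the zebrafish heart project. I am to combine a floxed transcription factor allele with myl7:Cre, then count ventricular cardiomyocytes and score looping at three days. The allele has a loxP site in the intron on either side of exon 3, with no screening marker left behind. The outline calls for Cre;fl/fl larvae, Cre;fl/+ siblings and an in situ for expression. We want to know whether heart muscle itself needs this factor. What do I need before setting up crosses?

A small ventricle in Cre;fl/fl fish could mean two things. Deletion in muscle could cause it, or two engineered copies could be inadequate wherever the gene is used. The heterozygous siblings could look healthy either way, so I need homozygotes that have no Cre.

The tidy design doesn't excuse me. In mice, there is a floxed Lhx5 allele with intronic sites and no cassette whose homozygotes lose a brain nucleus whether or not Cre is present. That is a single allele in another species, so I have no grounds to assume ours is broken, but the right siblings will be in the dish anyway.

First, I will cross Cre;fl/+ to fl/+. With one unlinked copy of the driver, about an eighth of the clutch should be Cre-negative fl/fl and another eighth Cre;fl/fl. I must not discard the Cre-negative embryos during sorting.

Second, I will count cells and score looping in those two groups, in Cre;fl/+ and in wild type, all at the same stage. Genotyping afterwards will keep me blind.

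Third, I will stain each genotype for protein at the heart tube stage, before any tissue might be lost. The in situ cannot do this job, because the mouse allele gives an RNA signal where the antibody detects nothing. Healthy-looking fins would not tell me about the heart either.

Fourth, if the Cre-negative homozygotes are abnormal, I will test them for the deleted allele, which the Cre parent might have passed on. Without that band, I will report an allele that is impaired on its own, and attribute only any extra defect to Cre.

If those siblings have normal protein and hearts, a defect found only in Cre;fl/fl belongs to the recombined lineage. If they resemble the conditional mutants, I will withdraw the muscle-specific claim and try a second allele.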